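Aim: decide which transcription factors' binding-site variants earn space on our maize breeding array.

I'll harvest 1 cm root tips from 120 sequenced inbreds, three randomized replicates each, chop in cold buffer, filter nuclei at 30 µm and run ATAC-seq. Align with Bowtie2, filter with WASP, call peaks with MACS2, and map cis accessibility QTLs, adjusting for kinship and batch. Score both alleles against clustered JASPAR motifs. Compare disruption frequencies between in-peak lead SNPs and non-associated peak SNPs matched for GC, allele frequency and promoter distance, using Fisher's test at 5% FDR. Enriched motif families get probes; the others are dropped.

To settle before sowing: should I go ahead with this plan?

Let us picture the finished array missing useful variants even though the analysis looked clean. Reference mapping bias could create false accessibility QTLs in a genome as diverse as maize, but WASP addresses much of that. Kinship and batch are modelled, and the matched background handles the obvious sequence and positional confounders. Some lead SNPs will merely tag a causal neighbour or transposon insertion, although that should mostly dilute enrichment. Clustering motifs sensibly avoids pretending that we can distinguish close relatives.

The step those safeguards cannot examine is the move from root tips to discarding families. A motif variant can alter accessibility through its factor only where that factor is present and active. Our ranking will naturally apply only to roots, but does it treat even root factors fairly? A tip mixes cap, meristem, epidermis, cortex and vascular cells. A factor active in just one of them acts on a small share of peaks. Pooling buries those among unrelated QTLs and inert motif matches, however well we match the controls. We could therefore discard a family with strong effects simply because they are local.

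I would sow as planned, but also test within each cell type's accessible regions, taken from a single-cell ATAC atlas of comparable maize roots. Both lead SNPs and controls must come from the same region set, or we would mistake that cell type's usual motifs for genetic effects. After correcting across all motifs and sets, we should give probes to families enriched in any cell type as well as those from the pooled test.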